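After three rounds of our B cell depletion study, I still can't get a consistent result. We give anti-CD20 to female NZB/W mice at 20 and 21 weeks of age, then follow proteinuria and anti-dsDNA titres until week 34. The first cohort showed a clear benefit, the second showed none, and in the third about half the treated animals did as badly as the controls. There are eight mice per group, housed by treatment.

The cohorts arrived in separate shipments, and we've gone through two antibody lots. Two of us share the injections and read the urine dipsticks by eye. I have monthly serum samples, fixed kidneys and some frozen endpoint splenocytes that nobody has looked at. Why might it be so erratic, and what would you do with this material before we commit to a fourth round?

My best bet is variable depletion. NZB/W mice resist anti-CD20 as disease develops, so two doses may be marginal, especially with a weaker lot or misplaced injections. Unequal starting disease, cage effects and dipstick scoring come next.

- Start with serum, measuring drug and anti-drug antibodies in the earliest post-dose samples. Rerun anti-dsDNA together, including baselines.
- Have the kidneys scored blind to see whether the dipsticks reflected real disease.
- Stain splenocytes for CD19, although repopulation by week 34 could hide earlier depletion.
- Plot each mouse by lot, injector, cage and baseline titre.

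Before round four, pilot one lot, checking blood and spleen a week after dosing, and extend weekly dosing if depletion is incomplete. Then randomise by baseline disease, mix treatments within cages and measure urine albumin/creatinine.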